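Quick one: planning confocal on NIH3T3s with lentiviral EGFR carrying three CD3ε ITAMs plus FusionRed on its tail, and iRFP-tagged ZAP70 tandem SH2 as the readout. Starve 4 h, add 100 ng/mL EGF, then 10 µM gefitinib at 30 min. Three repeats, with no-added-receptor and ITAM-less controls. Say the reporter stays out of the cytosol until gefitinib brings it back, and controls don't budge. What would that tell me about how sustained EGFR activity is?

The reporter leaves the cytosol when its tandem SH2 domains bind doubly phosphorylated ITAMs. Clearance therefore reflects the number of phosphorylated tags, set by the balance between kinases and phosphatases. Flat controls show that the response needs the tagged receptor, making endogenous docking sites or EGF-induced shape changes poor explanations.

Suppose EGFR fired only briefly. Bound SH2 domains could shield the ITAMs from phosphatases, or reporter could become trapped with internalised receptor, preserving clearance after activity had ended. To explain the plateau, however, that protection would have to last about half an hour, whereas SH2 binding typically exchanges over seconds. More decisively, gefitinib would then have no ongoing activity to stop, and the reporter would not return on cue. Reversal argues against such a memory. Even if a Src-family kinase contributes some ITAM phosphorylation, the simplest reading remains that it is being driven by active EGFR.

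Saturation could hide something subtler. Each receptor offers three docking sites, so abundant receptor could deplete the reporter even while activity fell considerably. This is plausible with lentiviral expression and 100 ng/mL EGF, but it affects only a claim of constant amplitude. Similar plateaus in cells with a high reporter-to-receptor ratio and incomplete clearance would address it.

The result would show that EGFR kinase activity is sustained for at least 30 minutes and is continuously needed to keep the tags phosphorylated. A return within a few minutes of gefitinib would indicate that the plateau is a rapidly turning-over balance, with the return time reflecting drug entry, reporter release and dephosphorylation together. The conclusion applies to the receptor population, at the surface or on endosomes, in this engineered line at this high dose. It does not require each receptor to stay active throughout, and cells with endogenous receptor levels may shut the signal down sooner.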